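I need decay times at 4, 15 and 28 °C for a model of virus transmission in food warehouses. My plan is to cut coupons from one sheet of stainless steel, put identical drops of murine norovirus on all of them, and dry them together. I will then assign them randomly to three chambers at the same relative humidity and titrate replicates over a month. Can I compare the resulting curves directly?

Yes, compare them directly and keep your identical drops. Equal doses can mislead when liquid spreads farther on one surface than another, so that the groups begin with different amounts of infectious virus per wetted area. Your coupons come from a single sheet and dry together before they are assigned, which gives every chamber the same starting density and drying history. Photograph a few drops beside a scale and report concentration × volume / wetted area for anyone using your figures. Then run the experiment as designed and attribute differences to storage temperature.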